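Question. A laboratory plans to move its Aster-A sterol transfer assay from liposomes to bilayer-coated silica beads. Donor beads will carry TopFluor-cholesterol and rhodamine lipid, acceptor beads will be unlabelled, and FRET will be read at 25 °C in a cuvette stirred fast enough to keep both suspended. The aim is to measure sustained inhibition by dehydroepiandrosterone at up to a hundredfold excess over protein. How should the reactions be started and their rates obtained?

Model answer. Settling beads could imitate a falling signal, but the stirring deals with that.

The subtler issue is that the material carrying the substrate can also absorb the inhibitor. In any such assay, a protein dosed beforehand may begin heavily occupied and recover as its surroundings soak up the compound.

This probably explains why, with liposomes, steroid-treated Aster shows a lag that increases with dose and then gives way to rapid transfer. The bead coatings could absorb steroid too, in which case early rates would credit it with too much inhibition. Supported bilayers may behave differently, however, so this needs checking.

Incubate the steroid with the beads, initially for two minutes, and start with protein. In liposomes, that sequence leaves hardly any lag, and neither sequence inhibits fully. For comparison, start other cuvettes with premixed protein and steroid, keeping lipid, solvent and final doses identical. Record for ten minutes or more. If redistribution matters on beads, the premixed reactions should lag more. Should the protein-last reactions also lag, prolong the incubation with beads until their shape is stable. Use background-corrected initial slopes only where transfer starts without delay.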